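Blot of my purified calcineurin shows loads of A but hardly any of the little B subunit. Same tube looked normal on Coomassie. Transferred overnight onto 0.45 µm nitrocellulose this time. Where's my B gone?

Most likely it went straight through the membrane. Calcineurin B is only about 19 kDa and, like its relative calmodulin, is a small, acidic calcium-binding protein that sticks poorly to blots. An overnight transfer onto 0.45 µm nitrocellulose can easily lose it while retaining the 60 kDa A subunit. The normal Coomassie says your prep is fine.

For the repeat, I'd change these together:

- Use 0.2 µm PVDF, wetted in methanol first, for better retention. If you only have nitrocellulose, 0.2 µm is still an improvement.
- Wet transfer for 45 to 60 minutes at 100 V in cold Tris-glycine with 20% methanol and no SDS. That should still move plenty of A.
- Put a second membrane behind the first to catch anything that passes through.

Stain both membranes with Ponceau before blocking, and put the transferred gel in Coomassie. A spare lane with about 2 µg of complex should make B visible, so you can see where it ends up:

- If B is on the second membrane, it's still going through, so cut the transfer to about 30 minutes.
- If B is on the first membrane but gives no signal, it may be washing off during the incubations. Let the membrane dry before rewetting and blocking, or fix it in 0.2% glutaraldehyde in PBS for 15 to 20 minutes and rinse well, though fixation can mask some epitopes. Check the antibody too, since many sold against calcineurin recognise only A. A dot blot of your prep with the B antibody alone is a quick test.
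- If B is still in the gel, which is unlikely, check the sandwich contact and transfer a little longer.

Should retention remain poor, try 2 mM calcium chloride in the transfer buffer, which helps with calmodulin and related proteins.

You may already have a clue on the old blot. Faint 15 to 25 kDa markers beside strong larger ones would point to over-transfer.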